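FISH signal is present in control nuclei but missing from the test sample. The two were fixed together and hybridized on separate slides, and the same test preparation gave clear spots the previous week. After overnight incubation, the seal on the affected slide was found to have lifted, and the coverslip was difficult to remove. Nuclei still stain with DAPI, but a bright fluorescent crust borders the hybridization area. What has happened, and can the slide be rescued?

The hybridization mix almost certainly dried out when the seal lifted. That explains the stuck coverslip and the crust, which is probe deposited at the edge as the liquid evaporated. Last week's result suggests the preparation is fine, and a rescue is worth trying if the nuclei still have sharp DAPI outlines.

Soak the slide in 2× SSC with 0.1% Tween 20 at 37 to 42 °C for 15 to 30 minutes, changing the buffer once or twice, then repeat your stringent wash. Check that the background over the nuclei has cleared. If it has not, try 70% formamide in 2× SSC at about 70 °C for 2 minutes. Dehydrate through 70%, 85% and 100% ethanol, air dry, add fresh probe, and denature and hybridize as usual. Fragile nuclei benefit from 5 to 10 minutes in 1% formaldehyde after cleaning and before dehydration.

If the nuclei look ragged or remain coated, start again from the same preparation. A fresh slide is also better for distance or intensity measurements, since a second denaturation alters nuclear structure.

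Next time, use about 10 µl of mix under a 22 mm square coverslip, apply a continuous bead of rubber cement to dry glass, and incubate in a closed, humid box. Soak any stuck coverslip off in 2× SSC, as prising it can strip the nuclei.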